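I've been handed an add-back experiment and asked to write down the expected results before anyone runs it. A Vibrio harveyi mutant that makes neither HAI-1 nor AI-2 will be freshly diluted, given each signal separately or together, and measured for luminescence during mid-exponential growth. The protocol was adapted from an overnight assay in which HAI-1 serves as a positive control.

First I need to list every signal present at read time. The mutant still makes CAI-1, mostly near stationary phase, so that overnight control may really be responding to two signals. Borrowing its brightness could put me out a hundredfold or more.

Early on, empty receptors keep the relay phosphorylated. I'll predict HAI-1 alone at about a thousandth of AI-2, with roughly a doubling when it joins 0.1–0.25 µM AI-2. Labs don't all agree on this, so I'll check by reading our cultures both early and overnight.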